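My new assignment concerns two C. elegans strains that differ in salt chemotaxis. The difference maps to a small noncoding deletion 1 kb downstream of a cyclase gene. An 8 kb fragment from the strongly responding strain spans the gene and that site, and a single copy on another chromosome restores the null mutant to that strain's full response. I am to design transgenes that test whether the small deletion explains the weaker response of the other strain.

The first thing to settle is how much DNA to use. A behavioral variant outside a gene can signal long-range regulation, especially when a compact transgene rescues only some phenotypes. Mapping misses elements shared by both strains, so a clone that merely covers the variant may be inadequate. In that situation I would begin with overlapping fosmids extending far in both directions.

Here, though, the 8 kb fragment already restores the very behavior I am studying. It does so fully, at single copy and away from its native chromosome. It also spans the variant site. Nothing needed for this assay is missing, and I can do an ordinary allele comparison.

1. I will make a second version of the fragment that differs only by the small deletion, and verify both plasmids by sequencing.
2. I will insert each as a single copy at the landing site already used, in the same orientation and the same null background. Arrays vary in copy number and could conceal a modest difference in expression.
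3. I will recover at least three independent insertions per version and confirm that each is intact. I will also make a marker-only control, since markers can affect behavior.
4. I will assay every line on at least three days, blind to genotype, beside the null mutant and both parental strains. Age, feeding and salt conditions will be matched.
5. I will calculate each plate's chemotaxis index as the number of worms at the salt minus the number at the control spot, divided by the total scored. I will compare the versions while accounting for line and day.

If the deletion version rescues less well, that supports a causal role. If the two behave alike, I will check the assay's precision and edit the native site before ruling the deletion out.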